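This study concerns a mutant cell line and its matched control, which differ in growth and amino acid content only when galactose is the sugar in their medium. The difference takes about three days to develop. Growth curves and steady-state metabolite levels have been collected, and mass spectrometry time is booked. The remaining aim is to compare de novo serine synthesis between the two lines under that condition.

Spike [U-¹³C₆]glucose into the existing galactose medium once the phenotype is established, and extract after 10 and 30 minutes. Glutamine and galactose deliver label poorly to 3-phosphoglycerate, whereas glucose labels it quickly, and a defect formed over days can persist through so short an exposure.

Compare natural-abundance-corrected M+3 fractions. If 3-phosphoglycerate is well and similarly labeled in both lines, lower phosphoserine and serine labeling points to a downstream block. Supporting evidence is limited and glucose might reverse some defects rapidly, so confirm against pool sizes in unpulsed wells.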